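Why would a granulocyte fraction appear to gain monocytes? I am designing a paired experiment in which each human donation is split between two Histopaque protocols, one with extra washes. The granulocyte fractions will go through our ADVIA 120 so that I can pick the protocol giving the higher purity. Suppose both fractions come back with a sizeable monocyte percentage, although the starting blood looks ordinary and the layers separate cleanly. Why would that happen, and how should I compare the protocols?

Best answer: Expect this on the ADVIA 120. It tells neutrophils from monocytes by their peroxidase signal, and human neutrophils give a weaker signal after Histopaque separation or dextran sedimentation. Some cross into the monocyte gate, even in a nearly pure granulocyte preparation. Their nuclear pattern in the baso channel stays the same.

The likeliest reason is that they release some myeloperoxidase during isolation. That is unsettled, because removing red cells and replacing the surrounding fluid might weaken the staining with little loss of enzyme. You would do the same thing in either case.

Pairing does not rescue the automated figures. You cannot assume that both protocols displace the same share of neutrophils, so an apparent purity difference could be a staining difference. That share is too uncertain for a fixed correction, and the baso channel cannot supply a full differential because it groups monocytes with lymphocytes.

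Compare the protocols as follows.

1. Run each donor's whole blood before isolation if you want the starting composition.
2. Run each finished fraction and keep its total leukocyte count. Swapping cells between two gates leaves that total intact.
3. Make a cytospin from each of those same fractions and apply a Pappenheim stain.
4. Code the slides and classify several hundred cells on each. Count more if the comparison turns on a small number of monocytes.
5. Divide the granulocytes by all leukocytes counted to get purity. For yield, multiply that proportion by the total concentration and the suspension volume.
6. Calculate the difference between protocols within each donor.

The support for using slides is practical experience with separated fractions, rather than a numerical comparison with the analyser, but recognising a cell by its appearance requires no peroxidase. Pick your protocol on the microscope purities.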